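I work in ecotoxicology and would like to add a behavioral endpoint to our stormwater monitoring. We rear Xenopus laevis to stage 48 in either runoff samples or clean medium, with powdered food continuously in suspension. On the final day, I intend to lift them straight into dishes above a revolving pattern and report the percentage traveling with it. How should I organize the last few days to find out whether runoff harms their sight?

Each positive score arises from two events: the tadpole swims along a readable course, and that course matches the pattern. Your percentage is therefore the scorable fraction times the fraction of scorable animals that follow. With constant food, many may be too full to move, which can depress your controls and obscure an effect. If runoff changes appetite, it could also create a false difference in sight.

Withdraw food from every group 24 hours before testing. Because these animals filter their meals, move them into fresh, food-free batches of their assigned water, and consider whether the runoff itself carries edible particles. Skip the final morning's ration. Score after 15 minutes of rotation, repeat in reverse, average the two fractions, and then restore food.

Report motionless animals separately for each treatment. Runoff could itself cause lethargy, and stillness alone does not establish visual damage.

A day's fast is a working convention with no established optimum. Check in a few exposed and unexposed dishes that the animals tolerate it and that most swim.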